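When you leave something out of a tube, how do you know it's gone? Take a protein-making system assembled from purified bacterial parts. Omit one enzyme, nucleoside diphosphate kinase, and its reaction carries on, because other components contain it as an impurity. One chaperone can keep that activity even after stringent repurification.

Or take maltose-binding protein, which closes around its sugar. Purified from mammalian cells, it can arrive already closed, probably on a host molecule that washing fails to dislodge, and maltose then does nothing. In both cases, a purified material seems to have supplied the treatment in advance.

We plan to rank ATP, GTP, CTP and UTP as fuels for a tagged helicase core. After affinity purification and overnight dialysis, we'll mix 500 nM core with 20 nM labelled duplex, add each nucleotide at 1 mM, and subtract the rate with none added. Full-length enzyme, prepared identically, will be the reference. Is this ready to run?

That subtraction assumes an empty enzyme. Like the sugar-binding protein, ours may arrive loaded, and like the translation mixture, its blank would then run by itself. We could score good fuels as useless. Unlike the chaperone, the suspect component can't be omitted.

So we aren't ready. A truncated RecA-like core can unwind DNA after overnight dialysis with no added ATP, probably on retained nucleotide, while the full-length reference behaves perfectly. Compare their A260/A280 ratios against dialysis buffer. If the core is near 1, keep changing the buffer until it plateaus near 0.6. Start ranking once it is quiet without ATP and active with it. Pursue nucleases or passive melting if the blank stays active after depletion.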